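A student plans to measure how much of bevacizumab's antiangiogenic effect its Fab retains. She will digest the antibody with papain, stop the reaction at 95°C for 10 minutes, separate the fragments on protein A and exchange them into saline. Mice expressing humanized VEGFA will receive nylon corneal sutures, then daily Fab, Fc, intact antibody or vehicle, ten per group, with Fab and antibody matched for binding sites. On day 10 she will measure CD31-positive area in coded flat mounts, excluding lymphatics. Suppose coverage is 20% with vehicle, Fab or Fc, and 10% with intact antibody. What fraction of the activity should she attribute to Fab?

She cannot assign a fraction from this experiment. The numbers suggest zero, since intact antibody lowers coverage by ten percentage points and Fab lowers it by none, but the Fab was almost certainly inactivated before it reached the mice.

One might first suspect the papain of damaging it. However, papain cuts IgG1 at the hinge, well away from the antigen-binding loops, and a controlled digestion routinely yields Fab that binds normally. It would take substantial overdigestion to abolish activity, and nothing here suggests that.

The destructive step is stopping the reaction at 95°C. Antibody domains generally unfold at roughly 60–85°C, and ten minutes at 95°C will denature and aggregate both Fab and Fc, largely irreversibly. Exchanging them into saline will not restore their structure. Protein A also requires folded Fc, so even the identity of the separated fractions is doubtful. Matching binding sites by protein concentration does not help when those sites no longer work.

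The intact antibody escaped this treatment, so she has compared native antibody with heat-denatured fragments. Both fragments would resemble vehicle whatever their original activity. The result therefore shows neither that Fc is required nor that the two parts must be joined. Properly folded Fab should neutralise the humanized VEGFA and would be expected to reduce vessel growth, although faster clearance and monovalent binding could make it less effective than the whole antibody.

She should repeat the preparation using immobilised papain, which can be spun out, or stop the enzyme with iodoacetamide. After separation, she should confirm that the Fab is soluble and blocks VEGFA in vitro, and include mock-digested antibody carried through the same handling. She can then divide the reduction in coverage produced by Fab by that produced by intact antibody to obtain the fraction retained under this dosing schedule.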